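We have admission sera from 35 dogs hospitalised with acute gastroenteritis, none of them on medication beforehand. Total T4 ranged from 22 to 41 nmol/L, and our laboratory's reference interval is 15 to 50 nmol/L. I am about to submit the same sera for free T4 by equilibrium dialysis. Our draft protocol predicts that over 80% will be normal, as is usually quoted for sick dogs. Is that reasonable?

Yes, keep that prediction. The usual figure becomes unreliable when it is applied to dogs with low total T4, among whom anywhere from about two fifths to nearly all may have normal free T4. Every one of your dogs has total T4 within the reference interval, and such dogs almost always have normal free T4 too. Submit the sera as planned and report the proportion with an exact binomial interval. Experience varies between laboratories, so confirm the expectation and the free T4 reference interval with yours when you book the run.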